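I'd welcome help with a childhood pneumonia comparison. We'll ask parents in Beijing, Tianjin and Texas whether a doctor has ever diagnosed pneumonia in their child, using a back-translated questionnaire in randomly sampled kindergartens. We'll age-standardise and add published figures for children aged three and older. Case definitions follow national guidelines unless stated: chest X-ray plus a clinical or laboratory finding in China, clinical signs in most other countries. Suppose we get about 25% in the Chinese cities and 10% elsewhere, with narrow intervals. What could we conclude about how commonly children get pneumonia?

If I concluded that Chinese children get pneumonia 2.5 times as often and proved wrong, where would the error be? Sampling, translation and age standardisation could all be sound, because none checks how an illness became a diagnosis.

I first suspect the definitions. Clinical signs capture many children with bronchiolitis, wheeze or clear X-rays, so counts can differ severalfold from radiographic ones, which is as large as this gap. Taken literally, though, China's stricter definition should lower its figure, so it would hide an excess and could not create one.

But parents report what doctors said, whether or not guidelines were followed. If Chinese children with coughs reach hospital and get imaged more readily, and minor shadows are called pneumonia, the same illness could be pneumonia in Beijing and bronchitis in Texas. That could plausibly produce much of the gap, and narrow intervals offer no protection.

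I would conclude that parent-reported pneumonia diagnoses are about 2.5 times as common in these Chinese cities. The true difference in disease could be larger, smaller or absent. To establish it, I would follow a subsample at each site with one case definition, common imaging criteria and centrally read X-rays.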